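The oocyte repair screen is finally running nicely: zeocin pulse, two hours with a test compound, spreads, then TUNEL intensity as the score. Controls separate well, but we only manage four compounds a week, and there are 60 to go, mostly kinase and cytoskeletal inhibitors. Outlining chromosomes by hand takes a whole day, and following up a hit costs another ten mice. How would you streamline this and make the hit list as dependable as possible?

Automate the outlining first, and put a cheap retest between the screen and each ten-mouse follow-up. Keep the assay, but score chromosome shape alongside intensity.

- Build a Fiji or CellProfiler pipeline that thresholds the DNA channel, removes debris and measures background-subtracted TUNEL per oocyte. Never segment on TUNEL, which biases the score. Validate against a few hand-scored runs, then just review overlays blind. Try ilastik if thresholding struggles.
- Use multiwell slides, batch the staining and save stage positions for unattended imaging. Resample your existing data to find how few oocytes still separate the controls, as 10 to 15 per compound may do.
- Pool and randomise oocytes each day, with undamaged, time zero and vehicle recovery controls, plus a reliable repair inhibitor if you have one. Express results as the fraction cleared relative to that day's vehicle, and fix the hit threshold and run acceptance criteria now.
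- Retest candidates on another day, with a compound-only group to catch drugs that cause breaks themselves. Retest borderline compounds and a few negatives too, to see what you're missing.

Your main risk is that kinase and cytoskeletal inhibitors can change chromosome condensation, spreading or meiotic stage, shifting TUNEL intensity without changing repair. In particular, damaged metaphase I bivalents recovering without microtubules, as in nocodazole, can become disorganised and label weakly while breaks persist. Other spindle drugs might do likewise, so a repair blocker could pass as inactive or as an enhancer, even on retesting. Compound-only and time zero controls can miss this, so score the fraction of cruciform bivalents in the recovered spreads, including those already imaged. Have the pipeline record chromosome area and DNA intensity too. Flag compounds that shift any of these, and judge them by comet whatever their TUNEL score. Log deaths and unscorable spreads as well, so toxic compounds don't pass as negatives.

Before a full follow-up, require a dose response and confirmation by a neutral comet assay, which doesn't depend on enzyme access to chromatin. Gamma-H2AX is a poor tiebreaker here because kinase inhibitors can suppress the mark directly. Prioritise targets hit by two unrelated compounds, and check spindles in intact oocytes, since several hits may share spindle disruption as their mechanism.

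I wouldn't pool compounds, as too many of these are likely to be active. Ordering them by target will give you the corroborating pairs sooner.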